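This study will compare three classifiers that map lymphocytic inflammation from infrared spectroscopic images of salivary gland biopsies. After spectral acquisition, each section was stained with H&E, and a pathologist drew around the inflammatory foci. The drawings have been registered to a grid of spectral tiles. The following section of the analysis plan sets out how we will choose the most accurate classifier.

Tiles outside the drawings will count as unverified, because an annotator can skip a whole focus and thereby make a correct classifier look worse. Before ranking, we will gather unmarked tiles called strongly positive by any classifier, the same number of random tiles, and tiles from drawn foci. Their H&E crops will be shuffled and graded on three levels by an independent pathologist who knows neither their source nor their scores. We will infer missed foci if disputed tiles grade like drawn foci and above random tiles, using a one-sided rank-sum test for the latter comparison.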